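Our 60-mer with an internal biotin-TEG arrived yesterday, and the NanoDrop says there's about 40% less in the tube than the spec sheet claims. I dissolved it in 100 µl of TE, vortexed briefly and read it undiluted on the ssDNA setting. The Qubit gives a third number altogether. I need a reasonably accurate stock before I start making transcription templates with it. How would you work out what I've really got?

My best bet is that the oligo hasn't fully dissolved, since a brief vortex can leave much of the dried film on the wall or cap. Spin the tube down, warm it to 50 to 55 °C for five minutes, vortex thoroughly and leave it for 20 minutes before mixing and spinning again.

The other likely problem is reading it undiluted. A 100 µM stock of a 60-mer has an A260 of around 60, beyond the range of some NanoDrop models. Make separate 1:10 and 1:20 dilutions in TE, using at least 2 µl of stock each, and read them against the same TE on a clean pedestal. They should agree within about 5% after correcting for dilution. Reread the neat stock too: a higher value than yesterday points to poor dissolution, while a shortfall only in the neat sample points to the instrument's range.

Calculate from the A260 (10 mm equivalent) and the extinction coefficient on the spec sheet, because the ssDNA setting uses a generic conversion, although that rarely explains more than about 10%. Multiply A260 by the dilution factor and divide by the coefficient to get molarity. For example, a 1:20 dilution reading 3.0 with a coefficient of 600,000 means a 100 µM stock, or 10 nmol in your original 100 µl. Biotin-TEG adds essentially no absorbance at 260 nm.

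I'd ignore the Qubit, since its dye response varies with an oligo's sequence and folding. Do check that you're comparing against the delivered yield on the sheet, as the synthesis scale can be much higher.

If it's still 40% low, send the supplier your readings and ask for a replacement or credit. Meanwhile, label the tube with your measured concentration, make 10 µM working aliquots and carry on. Being within 10% is plenty for a PCR primer, and you'll quantify the finished template anyway.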